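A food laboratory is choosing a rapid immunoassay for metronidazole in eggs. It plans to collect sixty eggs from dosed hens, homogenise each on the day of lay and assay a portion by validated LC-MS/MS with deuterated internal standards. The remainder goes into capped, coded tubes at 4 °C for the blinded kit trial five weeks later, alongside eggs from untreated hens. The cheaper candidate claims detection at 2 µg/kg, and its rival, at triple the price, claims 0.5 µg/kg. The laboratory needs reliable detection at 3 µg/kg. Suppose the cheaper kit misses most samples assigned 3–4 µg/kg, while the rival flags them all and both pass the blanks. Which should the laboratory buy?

The apparent answer is the rival, but that assumes the tubes still hold 3 to 4 µg/kg when the kits see them. The reference values should be sound on the day of lay, since deuterated standards correct for extraction losses and ion suppression. They say nothing about the following five weeks.

What can happen to the drug in that time? Metronidazole is small, polar and involatile, so I expect little loss to tube walls or headspace, and a dark refrigerator limits photolysis. The egg itself concerns me more. Homogenising can introduce shell bacteria, and it mixes nutrient-rich, iron-rich yolk into the white, weakening its antimicrobial defences. Cold-tolerant organisms can grow substantially over five weeks at 4 °C, using up the oxygen in a capped tube. Those conditions favour reduction of the nitro group, giving products that an antibody against the parent is unlikely to recognise.

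If a sample fell from 3.5 to 1 µg/kg, a kit honestly detecting 2 would miss it and one detecting 0.5 would flag it. That is exactly the supposed result. Clean blanks argue against false positives from aged egg, but cannot reveal lost analyte. The rival might also benefit from recognising hydroxymetronidazole, although that would not establish that the cheaper kit fails at a true 3 µg/kg. The cheaper claim could simply be optimistic, and this design cannot separate that from decay.

I think storage loss is a substantial risk, though I can't predict its size, so these results would not justify paying triple. I would rerun the blinded comparison on fresh or promptly frozen incurred egg near 3 µg/kg, with LC-MS/MS on matching aliquots at the time of kit testing. The laboratory should buy the cheaper kit if it reliably detects those samples, which I think is more likely than not, and the rival only if the misses persist.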